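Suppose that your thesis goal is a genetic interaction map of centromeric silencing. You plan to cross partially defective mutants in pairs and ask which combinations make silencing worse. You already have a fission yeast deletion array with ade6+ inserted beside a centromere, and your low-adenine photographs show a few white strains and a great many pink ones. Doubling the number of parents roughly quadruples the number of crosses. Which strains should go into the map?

Choose the parents by how well they grow with no adenine, shortlisting the best two of four growth classes. Do not demand a colour change, and do not save places for pink colonies.

Why pass over those photographs? For severe defects, colour does about as well as growth. Your map needs partial defects, though, and you can expect moderate growers to be around four times richer in known silencing genes than pink strains. Perhaps many deletions simply alter pigmentation, although that remains untested. Every wrong parent wastes a whole row of crosses.

At the bench, pin four replicates onto PMG with all required supplements except adenine. Include wild type, clr4Δ as a strong control and sir2Δ as a mild one. Make an adenine-supplemented copy to expose sick strains. Incubate at 32°C for roughly five days, adjusting until sir2Δ stands apart from wild type. Call strong growth 1, intermediate growth 2, a slight increase 3 and wild-type growth 4. Keep all strains scoring 1 or 2, and treat colour on 10 mg/L adenine as a supporting note.

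This advice rests on limited evidence, so test your cutoff. Within each class of each readout, divide the number of known silencing genes by the number of strains. Extend the list until known genes stop appearing, and make sure mild ones are included. That comparison needs repeating for a different insertion site or automated colour scoring.

Before crossing, verify deletions by PCR, including known genes you missed, since library strains can be wrong. Then use RT-qPCR to look for native centromeric transcripts at twice the wild-type level or more. Retest negatives with ura4+ at the same site, which separates adenine-specific artefacts from general effects on reporter silencing.

Your map will still have gaps. Weak effects, such as those of SHREC mutants, can escape, and some colour-only hits may be real. Essential genes and enhanced silencing need another approach.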